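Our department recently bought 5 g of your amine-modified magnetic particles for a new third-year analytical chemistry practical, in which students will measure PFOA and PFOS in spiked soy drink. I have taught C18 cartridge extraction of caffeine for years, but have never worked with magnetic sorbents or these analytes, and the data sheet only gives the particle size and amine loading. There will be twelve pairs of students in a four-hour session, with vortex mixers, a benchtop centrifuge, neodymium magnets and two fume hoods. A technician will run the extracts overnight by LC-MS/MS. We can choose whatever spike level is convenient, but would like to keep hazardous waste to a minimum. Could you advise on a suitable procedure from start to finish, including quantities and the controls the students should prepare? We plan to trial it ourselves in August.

I would have students precipitate the protein, capture the analytes on the particles and elute them with basic methanol. The amines are protonated in acid and attract PFOA and PFOS, probably helped by hydrophobic binding. Ammonia removes the charge, and methanol weakens the hydrophobic hold. Treat these quantities as starting points for August.

Spike the soy drink at 60 ng/mL of each, using purchased solutions so nobody handles powders. In a polypropylene tube, vortex 1 mL with 2 mL acetonitrile containing 1% formic acid, then centrifuge for five minutes at about 3,000 g. Dilute 0.5 mL of supernatant with 4.5 mL water, since too much solvent weakens binding, and check that the pH is around 3 to 4.

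Add 20 mg of particles, prewashed with basic methanol and then water, and dispensed as a well-shaken slurry. Mix for five minutes, collect on the magnet and pipette off the liquid. Wash with 1 mL water only, as an organic wash may strip the analytes. In the hood, elute twice for two minutes with 0.5 mL of freshly prepared 1% ammonium hydroxide in methanol. Combine the eluates with 1 mL of 1% acetic acid, apply the magnet again to protect the LC, and transfer to polypropylene vials with PTFE-free caps. Full recovery gives about 5 ng/mL, so calibrate from 0.25 to 10 ng/mL.

Each pair should prepare a water blank, unspiked drink, duplicate spiked drinks and an unspiked extract fortified afterwards with 10 ng of each analyte. That last control separates extraction loss from ion suppression. If affordable, add labelled standards before extraction. The class will need about three hours, 1.2 g of particles and ten to twelve hours of instrument time. Collect all liquids, under a litre, and used particles as PFAS waste, and keep the magnets apart to avoid pinched fingers.

During the trial, analyse the discarded liquid and wash too. If the analytes are there, dilute further or double the sorbent. If they are missing from all fractions, try stronger ammonia and a third elution. Also try eluting with plain acetonitrile, which could spare you the ammonia. Solvent alone can release these analytes from magnetite coated with primary-secondary amine (PSA), but other amine coatings may differ, so compare recoveries before switching.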